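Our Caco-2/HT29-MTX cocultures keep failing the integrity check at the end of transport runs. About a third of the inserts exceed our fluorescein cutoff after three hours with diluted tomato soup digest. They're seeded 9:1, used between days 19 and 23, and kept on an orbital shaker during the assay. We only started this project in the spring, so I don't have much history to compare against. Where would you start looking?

I'd start with whether the cutoff suits a coculture. HT29-MTX cells make the layer leakier than Caco-2 alone, so a borrowed limit can fail sound inserts. Values clustered around the cutoff suggest this, whereas a few very high ones suggest damage. Set your own limit from buffer-only inserts over three passages, using the mean plus three standard deviations, for example.

The next suspect is the digest, as bile salts and active proteases can open junctions over three hours. Heat-inactivate it, spin it, and try twice the dilution. Check that it is near pH 7.4 and 300 mOsm/kg, since soup brings acid and salt. After that comes handling: keep shaking to about 50 to 100 rpm, use warm buffer containing calcium and magnesium, and keep tips off the membrane.

One plate should separate these. Run buffer without shaking, then buffer, blank digest and soup digest with shaking, six inserts each, reading TEER beforehand and hourly. Low starting values point to the culture, losses in shaken buffer to agitation, losses in both digests to bile or enzymes, and losses with soup alone to the food.

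If both digests keep failing, try a 3 kDa spin filter and a 1:10 dilution, as 10 kDa filtrate can still leave Caco-2 layers leaky. Results vary between labs and cocultures may differ, so recheck fluorescein flux. Check analyte recovery too, since filtering can remove lycopene and other compounds carried in micelles.

Also sort your existing failures by culture day, passage and plate position. If TEER only falls late, shortening the run to two hours is the simplest fallback.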